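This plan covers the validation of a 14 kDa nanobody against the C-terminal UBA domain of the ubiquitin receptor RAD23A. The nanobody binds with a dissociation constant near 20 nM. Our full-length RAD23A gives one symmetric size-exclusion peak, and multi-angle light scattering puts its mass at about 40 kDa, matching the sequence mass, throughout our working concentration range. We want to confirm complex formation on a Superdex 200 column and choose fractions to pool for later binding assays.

We will look for the complex ahead of free RAD23A, as in any routine binding run. A binder can send its partner to a later position when that partner self-assembles and binding breaks the assembly. This can happen with polymeric p62, even when a nanobody binds far from the polymerizing domain. Here, light scattering shows that RAD23A is already a single chain. It has no oligomer to lose, so an assembly-defective mutant and particle counting would add nothing.

1. Inject RAD23A alone and nanobody alone, using the same buffer and injection volume.
2. Incubate 20 µM RAD23A with 30 µM nanobody for 30 minutes, then inject the mixture.
3. Analyze fractions across all peaks by SDS-PAGE. Nanobody moving forward from its free position to co-elute with RAD23A demonstrates binding.
4. Compare the complex's light-scattering mass with the 54 kDa expected for one copy of each protein.

The shift may be modest because RAD23A has flexible linkers and is already extended. We will pool the central fractions containing both proteins and leave out the later peak of excess nanobody.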